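An ultrafiltration membrane retains the sulfated mannan that diatoms secrete, but retains other polymers too. Enzymes that detect this sugar polymer can give no signal in the concentrate, possibly because those companions inhibit them, yet work after further purification. A preparation step can thus pass along substances that silence the measurement.

Exercise.

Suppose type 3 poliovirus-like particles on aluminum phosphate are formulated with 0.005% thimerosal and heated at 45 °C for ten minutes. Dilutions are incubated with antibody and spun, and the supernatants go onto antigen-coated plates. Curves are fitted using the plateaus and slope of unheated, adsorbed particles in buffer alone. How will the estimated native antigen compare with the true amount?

Solution. The spin, like the membrane, leaves a bystander in the fraction being assayed. Thimerosal reaches the plate, where it lowers the maximum signal and changes the slope, perhaps by damaging coating antigen or antibody. Lost signal makes mannan seem absent, but here it suggests that plenty of antigen captured the antibody. The estimate may therefore be too high, although the size of the error is unknown.

Rather than purifying the sample, match its reference. Keep the identical formulation, including thimerosal, unheated at 4 °C, and run it alongside at the same dilutions. Use its plateaus and slope for the heated sample. Percent remaining is then 100 × reference EC50/sample EC50.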